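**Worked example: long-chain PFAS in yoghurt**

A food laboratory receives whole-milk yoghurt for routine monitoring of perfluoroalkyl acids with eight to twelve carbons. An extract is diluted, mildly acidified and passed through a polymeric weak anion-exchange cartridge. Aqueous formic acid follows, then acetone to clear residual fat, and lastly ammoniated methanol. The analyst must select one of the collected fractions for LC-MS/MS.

The basic fraction is the correct choice. Whether a fat-removing wash also removes the analytes depends on the sorbent. Magnetite coated with primary-secondary amine can lose long-chain PFAS to acetone alone, leaving little for a subsequent basic elution. The sorbent here, however, is a weak anion-exchange cartridge, which retains these acids ionically while organic solvent washes neutral fats away. Ammonia then neutralises the exchange sites and releases the acids. The analyst accordingly evaporates the ammoniated methanol, reconstitutes it in a fluoropolymer-free vial, and measures it alongside the normal blanks and recovery controls.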